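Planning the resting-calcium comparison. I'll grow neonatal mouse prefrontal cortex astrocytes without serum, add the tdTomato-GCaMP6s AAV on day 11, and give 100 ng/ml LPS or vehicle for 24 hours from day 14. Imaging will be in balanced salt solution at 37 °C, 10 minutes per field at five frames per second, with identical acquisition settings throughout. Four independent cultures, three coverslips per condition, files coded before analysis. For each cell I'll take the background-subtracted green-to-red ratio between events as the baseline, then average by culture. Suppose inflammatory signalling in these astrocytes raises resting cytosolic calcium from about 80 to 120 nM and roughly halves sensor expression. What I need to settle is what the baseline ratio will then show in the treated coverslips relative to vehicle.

The obvious expectation is a higher ratio after LPS, because GCaMP6s brightens with calcium while tdTomato tracks the amount of sensor. Taking a Kd of roughly 150 nM and a Hill coefficient near 3, activation rises from about 13% at 80 nM to about 34% at 120 nM. Allowing for calcium-free fluorescence and uncertain calibration in cells, that means roughly a doubling per molecule.

Halving expression could undo this if I measured green alone, which might barely change. However, both fluorophores come from one construct, so the loss applies to both channels and divides out. Less sensor also means less buffering, but that affects transients, whereas steady resting calcium is set by the balance of influx and removal. Dimmer cells could bias the ratio if they approached background, but treated green should be about as bright as vehicle, and tdTomato is bright enough to tolerate halving.

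The expectation holds. Treated coverslips should show a clearly higher baseline ratio, roughly twice vehicle, with about half the red signal.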